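Dear colleague,

A sheep's nasal swab can test negative for a bacterium by PCR, then positive when its DNA is diluted tenfold. The extract contains an inhibitor, possibly abundant background DNA. Any sensitive reaction can be held back like this by what enters alongside its target, which brings me to your proposal.

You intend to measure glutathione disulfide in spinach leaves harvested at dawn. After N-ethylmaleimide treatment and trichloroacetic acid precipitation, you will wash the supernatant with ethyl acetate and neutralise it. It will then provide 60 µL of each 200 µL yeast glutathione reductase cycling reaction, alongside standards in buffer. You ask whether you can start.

Nearly a third of each reaction will be washed extract, and its residues can depress the response while the clean standards run freely. Your reductase stands where the PCR did, with dissolved ethyl acetate as the probable inhibitor. I suspect that your leaves would seem almost free of disulfide. Unlike the swab's inhibitor, yours can be avoided without diluting the target.

Please change the solvent first. In the blood version of this assay, ethyl acetate leaves under a fifth of the rate, chloroform about two fifths and dichloromethane about half. Three washes with five volumes of 1-octanol leave about 95%, without evaporation. Discard the upper layer each time and wash your standards too. Since leaves may bring inhibitors of their own, check recovery of a known addition before running the series.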